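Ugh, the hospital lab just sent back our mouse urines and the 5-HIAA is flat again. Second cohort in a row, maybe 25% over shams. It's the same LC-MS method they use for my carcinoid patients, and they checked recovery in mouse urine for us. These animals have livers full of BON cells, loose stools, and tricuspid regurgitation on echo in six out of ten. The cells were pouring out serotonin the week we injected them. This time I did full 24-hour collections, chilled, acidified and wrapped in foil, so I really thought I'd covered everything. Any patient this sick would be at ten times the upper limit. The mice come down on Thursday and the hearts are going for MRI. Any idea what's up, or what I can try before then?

My best bet is the species difference, and I'd measure serotonin itself in that urine. Your patients turn most of their serotonin into 5-HIAA, but mice may send much of the excess into serotonin glucuronide, which the hospital's method won't see. Their own 5-HIAA background is also high, so it can look flat even while the valves remodel. Your collection and recovery checks make sample loss unlikely, and I wouldn't repeat the same test.

The other real possibility is that the BON cells make less serotonin now than at injection, though the diarrhea and regurgitation suggest they're active. Sick mice can also give low urine volumes, so compare the creatinine ratios with the daily totals, remembering that wasting inflates the ratio.

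Call the lab today and ask for free serotonin and creatinine on the leftover urine, warning them to expect trace serotonin levels. Compare log(serotonin/creatinine) with shams. It doesn't beat 5-HIAA in every model, so check that it separates your groups and tracks the valve findings. See if they can also measure serotonin after beta-glucuronidase, buffering the acid to suit the enzyme. A much larger release in tumor mice than shams would support conjugation. Start another 24-hour collection by Wednesday if little is left, and freeze some unacidified spot urine as well.

Bank blood and tissue at takedown, shams included, since the assays can wait. Draw gently from the vena cava into EDTA, as cardiac puncture could damage the hearts you want to image. Get a platelet count and freeze some whole blood with ascorbate for serotonin. Spin the rest promptly, twice, for platelet-poor plasma serotonin, 5-HIAA and human-specific chromogranin A. Even slight platelet activation will inflate that plasma serotonin. Weigh the livers, snap-freeze tumor, and store everything at -80 °C. High urinary or circulating serotonin would mean 5-HIAA was simply the wrong readout, while low levels in urine, blood and tumor would send me back to an earlier passage. Blood drawn below the hepatic veins can look normal despite secretion, probably because the lungs clear serotonin first.

Go ahead with the MRI either way. Flush the hearts with heparinized saline before fixing so clot doesn't mimic thickened leaflets, and keep them for valve histology afterward. Flat 5-HIAA alone doesn't mean the model has failed.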